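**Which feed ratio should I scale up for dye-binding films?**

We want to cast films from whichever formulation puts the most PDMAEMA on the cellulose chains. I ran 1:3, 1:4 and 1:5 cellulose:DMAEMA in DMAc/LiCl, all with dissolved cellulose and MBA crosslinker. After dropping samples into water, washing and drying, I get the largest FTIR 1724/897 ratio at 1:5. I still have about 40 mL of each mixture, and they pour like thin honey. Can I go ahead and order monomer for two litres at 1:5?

Hold the order until you have remeasured, because your ranking may mainly reflect how much microgel each recipe makes.

With MBA present, PDMAEMA can form crosslinked particles roughly 30 µm in diameter without setting the mixture. Dropping it into water wraps cellulose around them, and even a Soxhlet will not dissolve them out. Their ester groups absorb just as grafts do, so your ratios could be ten or more times too large. You cannot divide that away, since the error differs among batches.

Do this with each leftover mixture:

1. Look for cloudiness and examine a drop under a dark-field microscope. Put aside a portion to process whole.
2. Make 10 mL up to 50 mL with DMAc/LiCl at about 6.6 wt% LiCl. **Keep water out**, because everything depends on the cellulose staying dissolved.
3. Spin at about 1,450 × g for 10 minutes, decant, and save the pellet.
4. Run the liquid through a 10–16 µm sintered funnel. If you still see particles, dilute more and spin longer.
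5. Add the clear filtrate to about 500 mL of deionized water.
6. Soak the precipitate, pellet and whole portion in separate jars for about five days, renewing the water every other day.
7. Vacuum-dry them to constant weight, take spectra and calculate I(1724)/I(897).

Choose your feed using the ratio from the filtrate, and note the microgel mass separately. The whole portion tells you how far off your first approach was. You may still choose 1:5, but you will know whether the extra monomer mostly buys particles.

Each pellet should absorb at 1724, 2769 and 2824 cm⁻¹ and show no band at 897 cm⁻¹. If that band appears, cellulose went down too, and the filtrate may not represent the batch. Finally, the cleaned ratio is only comparative. Fine gel or trapped chains can remain, so it does not prove covalent grafting.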